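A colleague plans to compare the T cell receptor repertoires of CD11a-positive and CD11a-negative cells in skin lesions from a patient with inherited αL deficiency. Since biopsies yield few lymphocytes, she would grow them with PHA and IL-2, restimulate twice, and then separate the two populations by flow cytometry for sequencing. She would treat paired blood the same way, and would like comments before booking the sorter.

Expanded T cell lines from these patients show no detectable surface LFA-1, even when their blood holds CD11a-positive revertants. Her plan thus risks leaving only one population to compare. CD3/CD28 drives normal growth of deficient cells, but neither it nor PHA seems to expand revertant memory cells. The evidence for that failure is thin, and skin cells would need their own check.

She should stain freshly isolated skin and blood cells for CD11a and subset markers, then sort directly for low-input receptor sequencing. Sequencing *ITGAL* in the positives will show whether they are revertants.

If she still wants a line, she should first stimulate dye-labeled, unsorted blood cells for five days, staining CD11a only on a baseline aliquot and at harvest. Comparing division and absolute counts within each T cell subset will show whether expansion deserves a try. Gene correction provides expandable positive cells, but they would carry the deficient line's receptors and cannot answer her question. She should book the sorter for the day of the biopsy.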